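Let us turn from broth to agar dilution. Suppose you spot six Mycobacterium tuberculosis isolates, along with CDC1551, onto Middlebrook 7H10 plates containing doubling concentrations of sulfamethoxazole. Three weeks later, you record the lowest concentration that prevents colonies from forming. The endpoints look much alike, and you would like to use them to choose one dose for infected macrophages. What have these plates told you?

They have told you what happens without vitamin B12, which host cells seem to provide. B12 switches off the methionine synthase MetE. If the other synthase, MetH, is broken, as in CDC1551, folate gets trapped and sulfonamides become far more potent. Agar lacking B12 hides that difference too.

So pour three series: plain, B12, and B12 with 1 mM methionine to check for simple starvation. Titrate B12 from 1 µM, since agar needs its own validation. Include a MetH-intact strain and require drug-free growth throughout. Divide plain MICs by B12 MICs, expecting large ratios only where MetH is defective.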